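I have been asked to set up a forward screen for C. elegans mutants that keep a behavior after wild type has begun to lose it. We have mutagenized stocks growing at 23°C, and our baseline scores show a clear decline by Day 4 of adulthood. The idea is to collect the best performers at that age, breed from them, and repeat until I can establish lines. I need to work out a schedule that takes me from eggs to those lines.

The usual plan would be to keep FUdR out of anything I intend to breed and to add males once the worms have been selected. That can cost me offspring. Males replace the spent self-sperm, but Day 4 mothers still breed poorly, and a mutant that leaves no progeny is lost. One day of FUdR at the onset of adulthood, followed by withdrawal, can raise the yield above that of mating alone. I should use both.

1. I will bleach gravid F1 adults and grow their F2 eggs on seeded, drug-free NGM, counting time from the bleach.
2. At 48 hours, I will start 25 µM FUdR.
3. At 72 hours, I will wash the worms onto seeded, drug-free plates. They must not stay on the drug as they would in a lifespan assay.
4. At 144 hours, I will select without sodium azide and mate the pooled winners with unmutagenized Day 1 males.
5. I will repeat the pulse and selection on the F2 of that cross, where recessive alleles can be homozygous again.
6. When the pool clearly beats age-matched wild type, I will isolate 8 to 16 worms and retest their lines on Days 4 and 5.

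The evidence for the pulse is thin, so a pilot comes first. I will set up pulsed and untreated wild type, each with and without males on Day 4. Viable offspring per mother and the fraction producing any will tell me how many to collect.

Finally, I will test young candidates at a half-maximal stimulus to exclude those that are better at every age, and measure lifespan and self-reproductive span to exclude generally slow aging.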